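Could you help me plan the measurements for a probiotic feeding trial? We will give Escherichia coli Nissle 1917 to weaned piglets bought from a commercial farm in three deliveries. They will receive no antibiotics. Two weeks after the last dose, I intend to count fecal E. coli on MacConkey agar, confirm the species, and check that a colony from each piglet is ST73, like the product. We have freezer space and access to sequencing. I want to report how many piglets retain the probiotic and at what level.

Your main need is an assay that distinguishes Nissle from other ST73 E. coli. Piglets arrive with E. coli of their own, and a sequence type, based on seven conserved genes, covers many strains. A resident of that type would pass all your tests. If it also kept the probiotic out, a piglet in which dosing failed would look well colonized.

1. Culture feces from every delivery before dosing, and freeze and type several isolates per animal. Finding no ST73 in one delivery does not clear the next.

2. House and analyze pens with ST73 carriers separately, or exclude them. Keep vehicle-fed piglets from each delivery in their own pens, because screening can miss a strain.

3. Compare whole genomes of the product and the baseline isolates. Identify later colonies by genome comparison, or by a strain-specific PCR that you have shown to detect the product and reject those residents.

4. Test several randomly chosen colonies per piglet. The chance of missing a strain at frequency f among n colonies is (1 − f)^n, so 14 give about a 95% chance of finding one that makes up 20%. Your probiotic may be far rarer. Pick more, or use a selective medium after verifying that it supports Nissle and suppresses the residents.

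5. Report the share of piglets with confirmed Nissle. Estimate its level as the total E. coli count multiplied by the fraction of tested colonies that match.

6. Check that controls stay negative for Nissle. Other strains clustered by pen or delivery suggest earlier carriage, and failure in those animals does not establish failure in noncarriers.

These are reasoned precautions, adapted from incidental observations of Staphylococcus aureus in mice at one facility. Your baseline isolates will show whether the same overlap occurs in your pigs. If you stop at sequence type, report ST73 carriage of unconfirmed origin.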